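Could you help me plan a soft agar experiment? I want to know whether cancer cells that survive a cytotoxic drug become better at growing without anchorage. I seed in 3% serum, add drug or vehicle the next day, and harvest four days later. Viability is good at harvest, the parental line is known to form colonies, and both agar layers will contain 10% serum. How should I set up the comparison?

Keep your vehicle control, and add untreated cells grown in 10% serum for the same five days. Ideally, add a drug arm in 10% too. Five days in 3% can nearly eliminate colony formation despite full serum in the agar, so your survivors could beat their control merely by retaining an ordinary parental ability. Using only the full-serum control could instead hide a drug effect.

This behavior is known from just one line, so first pilot untreated cells from both precultures. If they perform alike, your original pair is enough.

Otherwise, keep both controls and match attachment and recovery periods within each pair. Harvest everything into 10% serum, retain the large survivors, count three times, and plate equal viable numbers in triplicate. After 10 to 20 days, calculate colonies per viable cell plated, and report drug minus vehicle within each serum level.

Confirm that the full-serum untreated cells grew before interpreting anything else. If survivors exceed only the 3% control, claim increased growth under that condition. An increase at both levels supports a more general gain.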